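It is easy to assume that a "thalamic" genetic switch removes only thalamic neurons when used to target cells for killing. But one such mouse tool, Slc6a4-Cre, also marks deep cortical neurons at birth, and treatment then depletes them, probably directly. A label's accepted name can omit populations that carry it early in life.

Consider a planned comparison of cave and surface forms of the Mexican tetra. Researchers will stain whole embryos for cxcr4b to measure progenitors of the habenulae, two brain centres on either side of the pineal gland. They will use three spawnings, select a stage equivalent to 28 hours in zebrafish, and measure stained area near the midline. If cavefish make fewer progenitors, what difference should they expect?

Here too, a label named for one structure is being trusted in a very young brain. The habenulae correspond to the thalamus, and the pineal may be the overlooked cortex. This time its cells would be measured instead of killed, so the two forms could look alike despite a real habenular difference.

That is only a suspicion in tetras, but it has a firm basis in zebrafish. Their bilateral staining at 28 hours mostly belongs to pineal projection neurons and can remain when habenular progenitors fail to form. The progenitors' own signal has barely begun, on the left, if at all. Zebrafish should be scored at about 36 hours, with the pineal excluded, and checked with the neuronal marker brn3a at 48. The tetra team should locate the equivalent stages in both forms, using counterstained optical sections to outline the pineal, then measure only habenular cxcr4b and confirm with brn3a.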